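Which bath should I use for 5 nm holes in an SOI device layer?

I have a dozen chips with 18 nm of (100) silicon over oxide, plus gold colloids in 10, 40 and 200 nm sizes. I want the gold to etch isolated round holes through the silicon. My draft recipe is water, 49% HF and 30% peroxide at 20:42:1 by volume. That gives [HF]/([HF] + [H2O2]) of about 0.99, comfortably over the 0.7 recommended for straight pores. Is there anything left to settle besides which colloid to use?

Yes, and it matters more than the colloid. Your recipe contains about 155 mM peroxide, and you need about 20 mM.

The 0.7 guideline comes from bulk silicon, where gold can keep descending. Your oxide stops that descent, and the likely consequence is that spare oxidant drives etching along the film. At your concentration, large particles stay on the silicon and wander, carving slits less than 10 nm wide that can run for micrometers. The width limits itself, but the length does not.

Here is how I would proceed.

1. **Change the bath.** Make it fresh from 160 parts water, 320 parts 49% HF and 1 part 30% peroxide by volume. HF stays near 19 M. Don't compromise at 40 or 80 mM peroxide, where roundness is unreliable.
2. **Use the 200 nm gold.** Divide particle diameter by film thickness. Below about 0.8, gold sinks through and leaves a hole about 1.1 times its diameter. From 0.8 to 1.1, the hole self-limits but may stay plugged. Above 1.1, gold detaches in this bath and leaves 4–5 nm pores. Your 40 nm colloid also qualifies, but 200 nm particles are easy to count by dark field beforehand.
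3. **Etch one chip for about a minute.** Mask exposed backside oxide first. Even a small skin exposure to this HF can kill, so work with 10–20 µL drops and full HF precautions.
4. **Start wide in the SEM.** Scan fields spanning several micrometers before zooming in. Slits mean you should halve the peroxide, hold HF constant and repeat.
5. **Inspect the oxide.** In differential interference contrast, a round through-pore shows a circular undercut, usually 200–300 nm across. Trust that shape over the occasional surface track, which even good baths produce.
6. **Count and measure.** Undercuts give the pore number, and TEM gives diameters.

The peroxide guidance is only qualitative, so redo the test chip if you weaken the HF or change doping or catalyst.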